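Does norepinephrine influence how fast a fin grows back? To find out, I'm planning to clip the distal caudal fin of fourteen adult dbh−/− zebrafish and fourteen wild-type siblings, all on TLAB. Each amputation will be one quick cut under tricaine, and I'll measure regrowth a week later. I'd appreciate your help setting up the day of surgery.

A rushed experiment could lose mutants and blame their response to injury, overlooking the anesthetic. On anecdotal evidence, dbh−/− adults often die following clips under the standard 0.16 mg/ml tricaine, yet survive 0.08 mg/ml. Give your mutants 0.08, and try it in the controls, where its adequacy still needs confirming. Verify unresponsiveness before each amputation, be gentle, and keep exposure short, since longer procedures aren't known to be safe. Track depth, duration, recovery and survival by genotype. Continue if fish stay under and recover, but stop and involve your veterinarian if they react or mutant deaths accumulate.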